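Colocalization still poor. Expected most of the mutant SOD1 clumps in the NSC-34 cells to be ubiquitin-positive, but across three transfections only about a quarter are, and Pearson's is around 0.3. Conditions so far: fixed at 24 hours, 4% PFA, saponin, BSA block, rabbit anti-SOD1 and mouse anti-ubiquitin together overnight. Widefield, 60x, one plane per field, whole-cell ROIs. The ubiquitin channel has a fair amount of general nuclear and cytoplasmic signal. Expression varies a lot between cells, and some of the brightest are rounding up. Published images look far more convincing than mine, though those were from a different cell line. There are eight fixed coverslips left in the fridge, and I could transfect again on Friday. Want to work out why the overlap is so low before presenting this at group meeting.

My best bet is that diffuse signal and whole-cell ROIs are hiding real overlap. Pearson's across a whole cell mostly reflects soluble SOD1 and ubiquitin, so 0.3 says little about the clumps. The low fraction could also be partly real. In order, I should check:

- Is background masking enrichment? Widefield haze makes this worse. I'll take confocal z-stacks, or deconvolve widefield stacks at 0.3 µm steps, outline clumps using only SOD1, and divide their ubiquitin intensity by that in a surrounding cytoplasmic ring.
- Is 24 hours too early? The brightest cells may contain overexpressed protein that isn't yet ubiquitinated. I'll exclude rounded or saturated cells and compare enrichment by expression level and clump size.
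- Is the antibody missing conjugates? If mine also sees free ubiquitin, a conjugate-specific clone such as FK2 should improve contrast.
- Is access poor? Saponin is reversible and needs to be in every antibody and wash step. I'll try 0.2% Triton for 10 minutes.

The quickest test is to reanalyze my existing images clump by clump. If enrichment appears, the measurement was the main problem. Then I'll use four spare coverslips to compare saponin and Triton with each ubiquitin antibody, two for single-primary controls, and keep two back.

On Friday I'll transfect with about half the DNA, include wild-type SOD1, and fix at 24, 48 and 72 hours. One set gets 5 µM MG132 for the last 6 to 8 hours as a positive control, and p62 gives me a second inclusion marker. If background persists, 30 to 60 seconds in cold 0.1% Triton before fixation should remove much of the soluble pool, though NSC-34 cells will need coated coverslips.

If the control works and it's still a quarter, that's my result for this line and time point. For group meeting, I'll show the percentage of positive clumps per transfection, with line profiles through positive and negative examples.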